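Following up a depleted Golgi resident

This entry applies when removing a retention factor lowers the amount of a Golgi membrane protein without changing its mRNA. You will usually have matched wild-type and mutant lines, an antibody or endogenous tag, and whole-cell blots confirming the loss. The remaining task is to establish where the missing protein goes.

1. Omit bafilomycin A1, because prolonged treatment can rescue protein in the Golgi, apparently by blocking exit, and conceal its normal destination.
2. Split each line. Leave half untreated and give half E64d, leupeptin and pepstatin A for 24 hours, since digestion can erase evidence of arrival.
3. Isolate lysosomes, check purity, and blot for intact protein and fragments, which staining can miss.
4. Normalize to a lysosomal membrane marker to correct for recovery. Extra protein or fragments in mutant lysosomes support delivery, even if seen only with inhibitors. A negative result is inconclusive.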